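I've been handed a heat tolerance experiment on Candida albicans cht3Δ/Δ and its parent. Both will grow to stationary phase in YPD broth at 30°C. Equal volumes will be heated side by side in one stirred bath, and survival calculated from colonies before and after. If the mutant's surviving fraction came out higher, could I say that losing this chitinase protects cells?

Uneven heating is the usual suspect, but the shared, stirred bath takes care of that.

I'm less sure what a colony stands for. A readout that can't distinguish a group from an individual undercounts the members, and can miss changes among them. Something similar happens when neural responses are clustered to count the variables they encode: the count runs low, probably partly because related clusters fuse.

Here the groups are physical. This mutant stays in chains in YPD, including at stationary phase, and a chain makes one colony whether all its cells live or only one does. Taking a ratio won't cancel that. Deaths within chains would go unrecorded, so survival would read high, and I could claim protection with no difference between individual cells.

To interpret the result, I need separate cells before heating. Fortunately the defect is conditional: present in YPD at 30°C and 37°C, it hasn't been evident on nutrient-poor Winge agar at 30°C. I'll grow both strains on that agar for 24 hours, restreak for 14 hours, and collect directly into PBS, avoiding liquid Winge, which can induce filaments. Any conclusion will apply to plate-grown cells. I'll score a few hundred particles per strain, and heat the suspensions once both show mostly singles and budding pairs.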